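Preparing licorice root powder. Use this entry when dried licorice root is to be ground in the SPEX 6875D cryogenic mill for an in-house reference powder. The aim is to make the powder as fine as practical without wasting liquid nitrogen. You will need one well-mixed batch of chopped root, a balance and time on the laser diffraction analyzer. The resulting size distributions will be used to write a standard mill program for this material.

A quick time series at full speed could pass off a plateau as licorice's grinding limit when a slower setting would go finer. Dried ginseng in this mill levels off at 15 cycles per second (CPS) with about double the diameter obtained at 10, however much you extend the run up to threefold. Licorice's best rate is not established.

1. Weigh out eight equal loads, so that filling cannot explain any differences.
2. Grind two each at 8, 10, 12 and 15 CPS for four 3-minute cycles. Include every rate because the optimum can be narrow, and mix the order so that drift favors none.
3. Size them identically. Calculate D[3,2] = 1/Σ(vᵢ/dᵢ) from the volume fractions vᵢ at diameters dᵢ. This surface-weighted mean emphasizes fines, so also record the 90th percentile for coarse fragments.
4. Adopt the finest rate if its lead over your usual rate exceeds the spread between repeats. Otherwise keep the usual rate, since a smaller lead could be noise.
5. Now vary the duration at that rate. Save the shortest program beyond which size stops falling, because further grinding only uses nitrogen.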